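Tests that rest on one fragile step can fail in unison. DNA repair, for example, is often followed by staining two damage markers, 53BP1 and γH2AX. In some mutants both fade while the DNA stays broken, possibly because their common signalling pathway falters. Only a physical assay of breaks exposes the error.

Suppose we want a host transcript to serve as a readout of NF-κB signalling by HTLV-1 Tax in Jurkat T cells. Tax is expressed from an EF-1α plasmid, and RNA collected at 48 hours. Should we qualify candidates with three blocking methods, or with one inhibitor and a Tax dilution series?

Three methods are persuasive only if they can fail separately, since a common weakness reproduces the same mistake. As both stains need one pathway, all three blocks need Tax to remain constant. Yet NF-κB activity can stabilise Tax in T cells, so a transcript that merely tracks Tax abundance could qualify falsely.

Choose the dilution series. Inhibitors, dominant-negative IκBα and NF-κB-defective mutants can all leave less Tax protein, even with normal mRNA. Laboratories differ on this, so blot your own cultures. Titrate the plasmid in uninhibited cells at constant total DNA, and plot induction against Tax protein. If an inhibited sample gives threefold induction where the curve predicts ninefold, it retains (3 − 1)/(9 − 1), or one quarter, which supports keeping that candidate.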